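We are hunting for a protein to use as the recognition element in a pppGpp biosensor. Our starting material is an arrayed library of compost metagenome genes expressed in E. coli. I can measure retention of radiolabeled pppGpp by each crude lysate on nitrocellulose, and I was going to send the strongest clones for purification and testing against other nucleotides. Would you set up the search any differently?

Yes, I would bring GTP into the search itself. Your strongest clones may simply encode GTP-binding proteins that also accept pppGpp. Together with host background, they can push the selective protein you need off the purification list.

Split every lysate between probe alone and probe with 100 µM unlabeled GTP. Beforehand, verify that this dose dampens a GTPase and empty vector while a known selective binder remains clearly detectable, and adjust it otherwise.

Calculate Z = (fraction bound − plate mean)/plate standard deviation from library wells only, separately for each plate and treatment. A score over 2.5 in either treatment qualifies. For your sensor, prioritize clones that survive competition or qualify only with it, after checking their raw fractions. Clones that drop out may be true binders, but probably recognize GTP as well.

There is too little evidence to predict how many extra clones you will gain, so track which pass finds each confirmed binder. Finally, measure purified-protein affinity and repeat competition at millimolar GTP if the sensor must work inside cells.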